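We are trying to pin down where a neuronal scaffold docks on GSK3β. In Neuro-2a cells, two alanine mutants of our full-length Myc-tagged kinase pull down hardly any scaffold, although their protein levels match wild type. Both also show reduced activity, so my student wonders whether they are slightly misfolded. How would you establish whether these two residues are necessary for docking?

Both observations could arise if the substitutions increase inhibitory phosphorylation at S9. Put each onto an S9A background, then repeat the immunoprecipitation with wild type, S9A and both singles alongside. Quantify scaffold and phospho-S9 per unit of precipitated kinase. Use wild type as the baseline for singles and S9A for doubles, since removing inhibition may itself boost binding. Extra phosphorylation together with rescue by S9A points to regulation, and partial rescue allows a contact role too. Call a residue necessary only if binding fails on both backgrounds and folding is intact.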